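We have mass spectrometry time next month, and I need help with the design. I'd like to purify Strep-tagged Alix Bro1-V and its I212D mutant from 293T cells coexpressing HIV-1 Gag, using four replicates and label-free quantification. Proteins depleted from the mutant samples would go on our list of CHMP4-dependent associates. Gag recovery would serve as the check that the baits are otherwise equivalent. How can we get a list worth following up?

Your list depends on I212D removing only CHMP4, and equal Gag recovery won't demonstrate that. Bro1-V contacts Gag at both NC and p6. The mutant is said to retain intact Gag, on little more than anecdote, while qualitative blots show it losing p6-deleted Gag. Most likely p6 is covering for an impaired NC contact. Proteins that depend on that contact could therefore land on your list.

Run a small Western pilot first, using the Strep-tagged baits intended for the instrument. Offer each bait intact Gag, Gag minus p6 and Gag minus NC. Keep inputs and bait levels comparable, quantify the bands, and make sure wild type captures every form.

If the mutant fails on a deletion, add matched samples with each Gag contact disabled separately, keeping unaltered samples as the positive control. A protein that needs the lost contact cannot be classified for CHMP4 dependence using I212D.

Go ahead with two arms if the pilot shows equivalent binding throughout. If it doesn't, expand the design and describe the depleted proteins only as sensitive to I212D.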